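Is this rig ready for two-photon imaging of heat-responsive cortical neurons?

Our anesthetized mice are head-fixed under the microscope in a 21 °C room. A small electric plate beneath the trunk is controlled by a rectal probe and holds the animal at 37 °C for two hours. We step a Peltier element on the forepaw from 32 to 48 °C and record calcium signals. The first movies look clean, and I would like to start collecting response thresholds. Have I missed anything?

You still need the temperature where the mouse touches the plate. Your controller drives the plate as hard as the rectal reading demands, up to whatever limit it has. The approximate balance is:

contact − core temperature = (heat lost − metabolic heat) / (contact area × conductance per unit area).

A cool room and a small plate both widen that gap. With heating from below alone, contact can reach the mid-40s °C while the back remains in the mid-30s or lower. Since heat nociceptors become active at roughly 40–42 °C, you could be measuring thresholds during continuous noxious stimulation, which may inhibit responses from the paw.

1. Calibrate thin temperature probes where you will use them. Fine thermocouples will do, since you have no magnet.
2. Assemble everything and let core temperature level off. Measure between skin and plate directly above the heating element, which is the reading that matters most, then at mid-trunk and chest. Log back, scalp and air too, and keep all sites separate so that a local peak stays visible.
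3. If contact is above about 39 °C, reduce the demand on the plate. The best arrangement is a mesh support in a box with separately heated base and walls, holding the air around 36 °C. Capping the plate temperature alone risks hypothermia.
4. Make sure rectal, dorsal and ventral values remain within about 0.5 °C of your target throughout.
5. Measure the paw–Peltier interface and compare it with the trunk readings. The skin may get less heat than the setting implies.

For the existing movies, take the same measurements on the unchanged rig. If that is impossible, disclose that skin temperature was not recorded and that ventral heating may have confounded them.

The temperatures above come from sparse evidence on scanner cradles. Broad, even contact will lessen the excess, and nerve endings may be cooler than the surface. To learn whether your thresholds actually shift, record them under both heating arrangements.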